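A uniform test does not erase what living material experienced beforehand. Study these two cases.

Retina. Physiologists check a long recording for drift by repeating flashes in darkness. But intervening light probably weakens a circuit that suppresses faint responses in the dark. Later readings can therefore run high and conceal a declining cell.

Probiotics. Killing by blood serum is taken as a sign that an E. coli strain is safe. Yet a strain that dies after growth in rich broth can multiply in serum after growth in minimal medium. The mechanism is unknown.

In both, an apparently incidental earlier step helps to set the reading. Now apply this pattern.

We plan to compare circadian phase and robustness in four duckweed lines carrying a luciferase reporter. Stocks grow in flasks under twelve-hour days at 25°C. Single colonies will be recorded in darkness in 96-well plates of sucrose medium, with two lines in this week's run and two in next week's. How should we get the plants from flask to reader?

| Case | Earlier condition | Fixed test | Possible mistake |
|---|---|---|---|
| Retina | Light exposure | Flash in darkness | A fading cell seems stable |
| Probiotic | Growth medium | Serum | A resistant strain seems safe |
| Duckweed | Days in wells | Dark recording | Waiting seems a line difference |

The parallels cannot supply the direction of error. That comes from Arabidopsis seedlings, where extra light/dark cycles in wells increase damping and failed fits, and shift phase later by roughly an hour apiece over the first three cycles, for unknown reasons. Suspect, without assuming, that duckweed loaded early would also look weak and late.

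- Entrain in the flasks, using staggered cultures of equal age.
- Load late in the light period and record from that dusk in both weeks.
- Test the suspicion with one line held in wells for zero to three cycles, matched for age at recording.
- Report failed fits, and include each in mean relative amplitude error as 1, the weakest score.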